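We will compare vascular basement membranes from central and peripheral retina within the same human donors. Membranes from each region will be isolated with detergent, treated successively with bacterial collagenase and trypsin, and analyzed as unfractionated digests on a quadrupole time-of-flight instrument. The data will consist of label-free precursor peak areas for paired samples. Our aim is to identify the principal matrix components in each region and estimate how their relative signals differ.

Collagen IV will be a primary outcome alongside laminins and perlecan. We anticipate that it will rank among the largest contributors, at very roughly 15 to 20 percent of matrix area. Relegating it because a tryptic search misses collagenase-cut helices would discard a major signal. Its resistant NC1 domains remain in an unfractionated digest and probably account for that signal, and neither pairing nor the choice of mass analyzer removes them.

1. Each washed sample will receive 150 µL PBS and 50 µL of 1,000 U/mL collagenase for 24 hours at 37°C. Reduction, alkylation and overnight trypsin digestion will follow, with no liquid discarded.
2. We will require the absence of insoluble material on centrifugation and microscopy, then desalt the full volume. After confirming sufficient regional yield, we will run triplicate 2 µg injections in randomized order.
3. Spectra will be searched with ordinary trypsin specificity. Low sequence coverage alone will not disqualify a confidently identified collagen chain.
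4. Shares will equal 100 × protein area / summed matrix protein area. Cellular proteins will be omitted because contamination varies among preparations. Both chain and family values will be reported.
5. Quality review will look for prominent collagen IV, an α1:α2 ratio of approximately 2:1, and comparable laminin α5, β2 and γ1 signals. Limits will come from our replicates.
6. Weak collagen IV will trigger inspection of solubilization and NC1 peaks before it is attributed to either the enzyme or retinal region. An undetected minor chain will not be taken as evidence of unusual trimers.
7. We will average injections, subtract each donor's peripheral share from the central share, and report mean differences with confidence intervals.

Support for the anticipated range is limited, so we will check it in our first preparations and will not use it as an exclusion rule. Conclusions will concern relative signal, which may underrepresent true collagen content.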